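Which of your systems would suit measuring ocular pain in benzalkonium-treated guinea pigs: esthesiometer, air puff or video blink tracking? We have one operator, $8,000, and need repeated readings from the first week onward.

I would choose video blink tracking as the main measure and add a handheld Cochet-Bonnet esthesiometer. I don't sell equipment, so the prices below are rough and need quotes.

Benzalkonium can numb the cornea during the first week or two, before hypersensitivity develops. Touch or air puff alone could therefore make a badly injured eye look comfortable. With continuous 0.2% benzalkonium plus scopolamine, expect numbness around day 10 and hypersensitivity by about day 21. Use the early readings to track injury, with veterinary checks for ulcers, and take any analgesic baseline at about day 21 while continuing induction. Timing may differ, especially with other regimens, so follow a pilot group for at least three weeks.

1. Video suits one operator and frequent readings because it needs no restraint or eye contact. Allow $2,000 to $3,500 for two cameras recording at 60 to 120 frames per second, lighting, a clear chamber and storage. Guinea pigs blink infrequently, so make eye opening (lid gap divided by eye width) your main endpoint, with blinks and wipes secondary. DeepLabCut is free, but check its output against some manually scored clips.
2. The esthesiometer costs roughly $500 to $1,500 and tells you whether the cornea is numb or sensitized. Start at 60 mm and shorten in 5 mm steps until three of five touches produce a blink. Check healthy animals first, since responses near 60 mm leave little room to detect hypersensitivity.
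3. Air puff is better if you specifically need graded stimulation without contact. However, a calibrated system could consume most of your budget, and noise, cooling and head position complicate the readings.

Habituate the animals for three to five days and collect two baselines before induction. Then test twice weekly, recording 5 to 10 minutes of video before any touch testing. Keep the time of day and humidity consistent, and record before the day's benzalkonium dose so that acute stinging doesn't dominate. Include saline controls, and code the files so you can score them masked.

Swollen lids can mimic squinting, so grade swelling and do fluorescein staining last. In a pilot, check that a drop of 0.5% proparacaine widens the eye, which supports surface pain as the cause. If automated tracking proves troublesome, measuring still frames in ImageJ works well.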